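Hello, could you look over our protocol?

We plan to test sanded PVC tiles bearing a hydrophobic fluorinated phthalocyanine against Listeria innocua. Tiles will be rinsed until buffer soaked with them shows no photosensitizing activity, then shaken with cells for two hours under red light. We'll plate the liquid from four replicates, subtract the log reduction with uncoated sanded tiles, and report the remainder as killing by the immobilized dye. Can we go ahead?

Thanks for sending it. Leached dye is the usual objection, but your rinsing criterion answers that.

My concern is that your zero comes from a surface that the test cells never meet. If a reference depletes something by a route that the treatment closes, you end up correcting for a loss that didn't occur. People measuring whether proteins rupture red blood cells run into this. Their buffer blank ruptures cells that added protein would protect, probably by coating surfaces, so real activity gets subtracted away.

For you, sanded PVC may hold bacteria, and the dye layer may prevent that. Your figure would then be too low, and you might reject good tiles.

With E. coli on roughened acrylic, a hydrophobic fluorinated sensitizer can remove nearly all of that background, probably by reducing adhesion. The evidence is narrow, so I can only suspect it for your tiles. Before starting, add four dark replicates of each tile type, matching shaking and temperature. A smaller dark loss on coated tiles would confirm the problem. In either case, subtract each type's dark log reduction from its lit one, and report the coated difference minus the uncoated difference.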